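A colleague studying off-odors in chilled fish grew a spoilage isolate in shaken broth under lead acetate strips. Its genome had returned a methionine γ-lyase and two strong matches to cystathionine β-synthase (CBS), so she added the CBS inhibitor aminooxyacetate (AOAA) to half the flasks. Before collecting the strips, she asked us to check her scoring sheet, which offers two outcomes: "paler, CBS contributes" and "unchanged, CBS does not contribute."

The sheet needs a third outcome, "darker." Bacterial CBS matches are often the cysteine synthases CysK and CysM, which consume sulfide. AOAA attacks their pyridoxal phosphate cofactor, so if the lyase keeps working, more H₂S should escape, even in rich broth. She should check each match's annotated reaction and predict a rise if both join O-acetylserine to sulfide. Control strips must stay below saturation, with readings normalized to cell density. This mechanism is inferred from one species, so she should check whether deleting cysK also darkens strips and complementation reverses it.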